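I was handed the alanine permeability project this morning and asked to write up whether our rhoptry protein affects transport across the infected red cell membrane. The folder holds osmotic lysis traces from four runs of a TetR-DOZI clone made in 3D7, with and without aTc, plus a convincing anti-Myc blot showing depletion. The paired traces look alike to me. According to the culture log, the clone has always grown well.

What I can't tell is whether these traces are both normal or both slow. Incomplete rescue by aTc or the Myc tag could have reduced transport already, and dividing one arm by the other would conceal it. Growth in rich medium won't settle this.

I'll thaw the parental 3D7 and run both lines together, stage-matched, on and off aTc. Using reciprocal half-times, I'll check the +aTc clone against the +aTc parent first, then the untreated pair. If both fall short, I'll write that the line is impaired and withdrawal added nothing detectable. That wouldn't show that normal protein levels are unnecessary.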